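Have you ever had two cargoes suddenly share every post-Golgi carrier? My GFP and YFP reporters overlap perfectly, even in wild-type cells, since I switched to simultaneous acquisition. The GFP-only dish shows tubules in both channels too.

This is spectral bleed-through, as your GFP-only dish shows. GFP and YFP overlap so heavily that simultaneous acquisition puts the same carriers in both channels.

1. Return to line-sequential acquisition, exciting GFP at 458 nm (collecting about 480 to 510 nm) and YFP at 514 nm (about 530 to 570 nm). Check both single-colour dishes, since some crosstalk may remain.
2. For a lasting fix, replace YFP with mScarlet or HaloTag with a far-red dye. You can then image simultaneously, so moving carriers don't shift between channels.
3. If you must keep both tags, use spectral detection and linear unmixing, with single-colour references taken at identical settings.

Don't score cargo sharing from the affected movies. Repeat the wild-type measurement first to establish the true overlap.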